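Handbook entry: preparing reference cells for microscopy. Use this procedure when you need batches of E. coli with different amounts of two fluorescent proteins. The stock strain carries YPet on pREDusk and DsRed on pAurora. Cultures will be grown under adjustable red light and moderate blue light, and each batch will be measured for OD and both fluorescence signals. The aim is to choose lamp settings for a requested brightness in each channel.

Lamp settings can't be chosen separately for some pairs containing pREDawn. With pCrepusculo, the partner's reporter is lower without red than with it, and with pAurora, strong expression of either circuit needs both colors. This stock carries pREDusk. Although pAurora contains a cI inverter, it leaves pREDusk unaffected, and each reporter follows only its own color at moderate blue intensities. The ordinary calibration applies.

1. Grow a red series and a blue series for the same length of time, so that the cultures are comparable. Stay within the usual blue range, because very strong blue may trigger the red circuit.

2. Subtract medium blanks and divide fluorescence by OD, so that denser cultures aren't mistaken for brighter cells.

3. Plot YPet against red and DsRed against blue. Expect YPet to fall and DsRed to rise, since red represses pREDusk and blue activates pAurora.

4. Read each required intensity from its own curve, as neither setting needs adjusting for the other. Apply the two together and grow the batch.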